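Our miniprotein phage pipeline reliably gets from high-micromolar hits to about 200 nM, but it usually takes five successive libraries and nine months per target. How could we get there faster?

The biggest saving is probably in learning more from each library, so that two or three maturation libraries do the work of your current series. Carrying one winner forward each time discards most of the useful mutations.

First, make single-substitution scans of your best three to five hits from one oligo pool. Add any clone that enriched early and became dominant, even if ELISA and SPR were negative, since a binder too weak to measure can sometimes mature furthest. It may just grow fast, so drop it if recovery and preferences are unchanged without target. A 40-residue miniprotein needs only 760 variants. Run one or two rounds in duplicate, multivalently for weak parents, and sequence input and output at a few hundred reads per variant. Include display-tag and off-target selections to expose expression effects and stickiness.

Then build one combinatorial library of about 10^9 per promising parent, fixing essential residues and allowing favorable and parental residues across all contact regions at once, including untouched loops that show preferences. Keep weak families on p8 until improved clones give twice background in p3 ELISA, or you may lose them. Then select monovalently in solution, lowering target from about 1 µM to 20 nM over three or four rounds. Express 24 to 48 candidates in parallel and rank them by BLI or SPR. Four to five months is a reasonable goal, especially if you prepare vector and target while the oligos are being made.

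If a scan shows no gains, randomize an adjacent surface or drop that parent. If progress stalls near 1 µM, yeast sorting resolves small improvements better.

Before starting, sequence the archived pools from a finished campaign. Seeing when the final mutations first appeared will suggest which libraries you could have skipped.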